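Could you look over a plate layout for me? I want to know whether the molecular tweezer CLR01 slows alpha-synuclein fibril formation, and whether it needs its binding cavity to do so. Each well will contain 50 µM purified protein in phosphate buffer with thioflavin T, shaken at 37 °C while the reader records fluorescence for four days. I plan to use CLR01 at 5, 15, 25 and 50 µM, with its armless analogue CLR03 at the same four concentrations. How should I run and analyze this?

Keep all four matched pairs. They are the right design for your question.

Matching the upper doses needs care when a signal depends on living cells. CLR03 can be more toxic than CLR01, and limited evidence puts its effect on serum-starved human fibroblasts somewhere above 16.7 µM over 24 hours. A control that damages cells lowers its own signal and makes the tweezer look less specific. Your wells hold purified protein in buffer, so there are no cells to damage, and that ceiling does not apply.

1. Prepare both compounds in the same vehicle, and keep the final vehicle content equal in every well.
2. Start all reactions from one protein preparation, cleared of existing aggregates. Include protein with vehicle alone as your reference.
3. Add protein-free blanks containing dye and each compound at each concentration, and subtract them from the corresponding traces.
4. Distribute replicate wells across the plate, seal it against evaporation, and keep shaking and reader settings constant. Repeat on separate days, because aggregation kinetics vary between runs.
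5. Extract the lag time and final fluorescence from each trace. If a trace never rises, report its lag as longer than the run.
6. Compare each compound with vehicle, then compare CLR01 directly with CLR03 at every concentration, including 25 and 50 µM. The percentage reduction relative to the control is 100 × (1 − CLR01 signal/CLR03 signal).
7. Confirm the endpoint by sedimentation or electron microscopy, since a compound can alter dye fluorescence without changing the amount of fibril.

If CLR01 delays or reduces fibril formation while equal CLR03 resembles vehicle, you have support for a cavity-dependent effect at that concentration. If both suppress it equally, the cavity is unlikely to be the explanation. You can set up the plate with the doses you proposed.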